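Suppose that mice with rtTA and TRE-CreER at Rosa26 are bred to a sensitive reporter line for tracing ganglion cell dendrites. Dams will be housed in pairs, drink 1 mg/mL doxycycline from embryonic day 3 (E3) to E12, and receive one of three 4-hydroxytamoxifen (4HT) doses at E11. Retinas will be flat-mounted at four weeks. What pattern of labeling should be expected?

An inducible gene needed only in midgestation raises the question of whether it will still respond. Promoters that remain idle during development can cease to, probably through epigenetic silencing. For these alleles, withholding doxycycline beyond about E5 gives almost no labeling, even at high 4HT doses.

That failure requires the promoter to stay idle past the early window. Here induction begins at E3, inside the E2–E4 period that preserves the response. Labeling should therefore be relatively sparse and increase with 4HT, although even a good dose leaves roughly a third of retinas blank. Run the series as planned, and choose the dose giving the most traceable retinas.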